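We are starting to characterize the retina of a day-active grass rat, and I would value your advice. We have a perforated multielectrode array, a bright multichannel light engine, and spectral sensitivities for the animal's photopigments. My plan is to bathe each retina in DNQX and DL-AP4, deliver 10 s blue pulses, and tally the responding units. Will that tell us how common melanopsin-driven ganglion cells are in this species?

Add a spectral test before the drugs, and keep units that pass either assay. Present melanopsin-bright and melanopsin-dim steps matched for your species' cones, with both saturating its rods. Look for extra firing late in the melanopsin-bright step, unaccompanied by a similar gain at onset. In mice, blockade alone can overlook roughly two thirds of candidates, probably those too weak to spike unaided, and the assays pick out largely different cells. Even the mouse evidence varies among labs, so compare your yield with melanopsin immunostaining.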